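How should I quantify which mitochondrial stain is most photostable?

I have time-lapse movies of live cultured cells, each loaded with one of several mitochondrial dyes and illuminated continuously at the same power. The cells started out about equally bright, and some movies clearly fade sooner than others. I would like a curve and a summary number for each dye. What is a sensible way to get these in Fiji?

Best answer: The standard move is to outline the cell and plot its mean intensity, but that rewards dyes that leak. Light damages mitochondria, and stains such as MitoTracker Red can escape into the endoplasmic reticulum (ER) and keep glowing. Background subtraction leaves that fluorescence in, so your apparent winner may be poor at showing mitochondria.

Measure inside the mitochondria as well. Duplicate the stack, smooth it lightly, and apply Otsu thresholding recalculated for each frame, since mitochondria move and dim. Check that the masks keep faint mitochondria and omit ER, and stop the curve where they fail.

From the unfiltered images, take the mask mean M and cell-free background B. Plot [M(n) − B(n)]/[M(1) − B(1)] against frame n, next to the whole-cell equivalent. Your summary numbers are frames to 20% mitochondrial loss and final retention.

A whole-cell curve that rises early or stays higher suggests relocation. Score fluorescence outside the masks and mitochondrial widening separately. This masking recipe is not a validated standard, so see whether slightly different thresholds change your ranking.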